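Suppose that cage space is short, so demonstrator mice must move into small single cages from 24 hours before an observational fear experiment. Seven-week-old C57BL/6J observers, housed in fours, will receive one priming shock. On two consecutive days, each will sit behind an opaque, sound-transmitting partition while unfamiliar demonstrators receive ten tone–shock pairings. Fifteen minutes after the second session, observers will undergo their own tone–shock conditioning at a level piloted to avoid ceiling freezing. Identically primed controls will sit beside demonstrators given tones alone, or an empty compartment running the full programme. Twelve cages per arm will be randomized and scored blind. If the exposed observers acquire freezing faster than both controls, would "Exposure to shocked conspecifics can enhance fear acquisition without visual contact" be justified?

If shocked conspecifics enhance acquisition without being seen, exposed observers should learn faster than both controls. The issue is whether anything else in this design would give the same ordering.

The forced single housing is the first candidate, since isolation and a small cage could alter the demonstrators' calls or odours. However, the tone-only demonstrators are housed in the same way, so housing alone cannot explain the difference. It might change how strongly demonstrators respond to shock, which affects generality, but the claim says only that enhancement can occur. The observers themselves remain in groups.

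The apparatus could also sensitize observers through scrambler noise or vibration. The empty compartment running the full programme reproduces those cues, while the tone-only demonstrators supply the presence of an unfamiliar mouse. Priming is identical throughout. What remains unique to the exposed arm is a mouse being shocked, together with the sounds, movements and odours it produces. The sentence does not choose among these channels, and the opaque partition excludes the one it names.

A subtler possibility lies in the twenty tones heard beforehand. If they resemble the observers' own conditioning tone, they could produce latent inhibition in controls, whereas pairing them with a neighbour's distress could prevent that inhibition or begin conditioning early. Yet tone exposure is equal across arms, so either route would still be an effect of shocked conspecifics on subsequent acquisition. This would matter for a claim of general sensitization, or of superiority to tone-naive mice, but the sentence requires neither.

With only fifteen minutes between sessions, lingering fear could raise freezing without improving learning. On its own, that would be expected to appear as an offset present from the start, whereas the stipulated result is faster acquisition across trials, measured at a level piloted to avoid a ceiling. Finally, randomizing twelve cages per arm provides replication at the level where cagemates influence one another, and blind scoring deals with scorer expectation.

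None of these alternatives undoes the claim as worded. The experiment should proceed as planned, and faster acquisition than in both matched control groups would justify the sentence.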